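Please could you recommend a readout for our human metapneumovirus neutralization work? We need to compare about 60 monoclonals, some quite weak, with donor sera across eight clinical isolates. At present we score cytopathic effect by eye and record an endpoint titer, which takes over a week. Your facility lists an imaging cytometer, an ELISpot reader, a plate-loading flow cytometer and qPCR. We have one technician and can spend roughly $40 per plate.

I'd use a 96-well fluorescent focus reduction assay on the imaging cytometer. It takes two to three days, works with unmodified isolates, and measures the partial inhibition that endpoint scoring misses.

Incubate roughly 200 to 500 focus-forming units per well with antibody for an hour at 37°C, then add to Vero or LLC-MK2 monolayers. Leave out trypsin after inoculation to limit spread, fix at 24 to 48 hours, and stain with an anti-nucleoprotein antibody, a fluorescent secondary and DAPI. Pilot staining and timing on all eight isolates, and freeze single-use virus aliquots.

Run eight fourfold dilutions in duplicate, starting at 100 µg/mL for monoclonals and 1:20 for heat-inactivated sera. Include virus-only, cell-only, isotype and reference antibody wells. Five samples per plate means about 100 plates before sera and repeats, or five to eight weeks for one technician. Your $40 should be workable if you titrate the detection antibody, but check whether it must cover instrument time. Report maximum inhibition and curve area alongside IC50 so weak antibodies remain comparable. If an antibody plateaus below 50% on several isolates, IC50 can hide its resemblance to serum, so try absolute IC20 across all eight, provided control antibodies at the same doses show that 20% is clear of background.

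The ELISpot reader is a good fallback if imaging time is costly, using a methylcellulose overlay and peroxidase staining, though foci take a few days longer. Flow helps if infected cells prove hard to count in images, but adds handling. I'd skip qPCR, which would exceed your budget.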